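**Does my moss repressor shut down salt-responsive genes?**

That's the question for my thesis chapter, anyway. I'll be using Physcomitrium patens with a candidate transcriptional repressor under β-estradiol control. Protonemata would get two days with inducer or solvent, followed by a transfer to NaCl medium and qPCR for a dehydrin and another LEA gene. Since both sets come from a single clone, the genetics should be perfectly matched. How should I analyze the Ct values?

Using one clone matches the genetics, but your sets still differ in two ways: one has the repressor switched on, and that same set has been sitting in estradiol. No analysis of those two sets can separate them. In MEcPP-stressed Arabidopsis seedlings, the hormone alone holds down BiP3 and spliced bZIP60. It isn't established that salt genes in moss respond that way, but the control is cheap enough to belong in your first run.

Take the strain you transformed through the whole procedure alongside your clone, including inducer or matched solvent and then salt. Use separately grown cultures as replicates.

Score each sample as housekeeping Ct minus stress gene Ct, and fit `score ~ strain * estradiol`. The interaction estimates your clone's response to estradiol minus the parent's, in log2 units. That is the construct's contribution if the hormone itself affects both strains equally. Quote its confidence interval.

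If the two strains respond alike, write that you found no evidence of repression. If your clone shows a clear extra decline, move on to an empty-vector strain to rule out the activator.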